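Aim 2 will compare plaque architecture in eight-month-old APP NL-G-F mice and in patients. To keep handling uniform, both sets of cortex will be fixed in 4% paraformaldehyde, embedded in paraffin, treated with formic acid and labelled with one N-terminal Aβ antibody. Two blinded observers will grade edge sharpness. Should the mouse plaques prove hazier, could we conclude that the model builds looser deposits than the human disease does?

Review: This aim treats identical handling as though it ensured identical preservation. When two materials differ in how well they withstand a procedure, the procedure itself can create a difference between them, and blinded observers will faithfully record it.

Here the vulnerable material is the mouse plaque. It forms quickly, and is probably too weakly fixed by paraformaldehyde to endure formic acid, although that explanation is unproven. Human plaques tolerate similar treatment. The comparison is thus tilted toward the very result proposed, and a processing effect could be published as a species difference.

Knock-in plaques that look diffuse after paraformaldehyde look solid after Bouin's or Davidson's fluid, so please use one of these for the mouse morphology. For Bouin's, mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, remembering that picric acid is explosive when dry. Perfuse with saline and immediately immerse the brain for one day. In a few mice, put the opposite hemisphere in paraformaldehyde, then give both halves four minutes of 98% formic acid and image them at identical settings. Any haziness that changes with the fixative must be excluded from the claim about species.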